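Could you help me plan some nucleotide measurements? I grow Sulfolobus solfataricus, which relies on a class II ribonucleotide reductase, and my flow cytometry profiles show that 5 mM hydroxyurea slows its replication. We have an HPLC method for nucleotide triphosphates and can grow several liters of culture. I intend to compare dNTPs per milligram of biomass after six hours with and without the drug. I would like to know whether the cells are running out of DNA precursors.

Start by predicting supply and demand separately. Hydroxyurea may spare your reductase, so synthesis could continue while incorporation slows. As a rough guide, expect dATP, dGTP and dTTP to double or triple relative to total NTPs, while dCTP may drop by up to half.

The most important change is your denominator. Dead cells lose nucleotides but still contribute biomass, so values per milligram could suggest starvation even while survivors accumulate dNTPs.

1. Sample several doses and times with untreated controls, including the mildest treatment that slows replication. Measure viability, intact cell number and DNA content alongside.
2. Filter equal cell numbers, about 3 × 10¹⁰ per sample, into ice-cold 10% trichloroacetic acid with 15 mM MgCl₂.
3. Quantify all four dNTPs and all four NTPs in each extract.
4. Compare summed NTPs per intact cell between conditions. If they are steady, calculate R = (dNTP/ΣNTP in treated cells) ÷ (dNTP/ΣNTP in controls) for each dNTP.
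5. If NTPs shift, use dNTP amounts per intact cell instead. Falling NTPs inflate R, while rising NTPs lower it and can imitate a shortage.
6. Read the four results together. Increases in most argue against general starvation, whereas several marked decreases suggest restricted supply. A modest fall in dCTP alone might affect fork speed, but it does not establish reductase inhibition.
7. Report absolute amounts too, and look for accumulation in early S phase, which can change average pools.

The expected sizes rest on thin evidence, reduced consumption has not been directly shown to be the cause, and findings differ between laboratories. Check that the pattern repeats in independent cultures at your mildest effective dose.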